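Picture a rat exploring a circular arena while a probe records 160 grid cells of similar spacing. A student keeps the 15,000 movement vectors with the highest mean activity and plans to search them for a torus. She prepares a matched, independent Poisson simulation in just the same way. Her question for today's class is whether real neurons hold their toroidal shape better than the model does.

She will probably conclude that they do. Yet had she chosen random moments, she would probably conclude the opposite.

Ask what a busy moment means. In the animal, it likely marks the crest of a shared oscillation, when the population pattern is most dependable. In the model, it marks a chance surplus of spikes. Her filter therefore collects signal from one and noise from the other, and turning up the simulated rates won't repair that.

So she must analyze both datasets twice, with the top 15,000 vectors and with 15,000 random ones, keeping all later processing fixed. She also runs both selections on a rhythmic model, whose rates share one multiplier: a rectified sum of cosines at her recorded spectral peaks, normalized to average one. That model should side with the animal.

She repeats the simulations and draws about 20 times, checks the two loops and the cavity against shuffles, and presents every combination. This effect rests on little data, all from open fields, so those repeats are how she learns its size.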